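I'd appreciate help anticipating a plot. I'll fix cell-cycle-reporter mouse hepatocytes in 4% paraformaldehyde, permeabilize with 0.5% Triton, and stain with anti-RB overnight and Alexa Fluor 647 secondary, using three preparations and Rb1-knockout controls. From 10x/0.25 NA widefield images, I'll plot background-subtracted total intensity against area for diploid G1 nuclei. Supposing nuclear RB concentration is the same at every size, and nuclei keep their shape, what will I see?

Treating nuclear area as a measure of size works most simply for flat nuclei of constant thickness, where area is proportional to volume. Nuclei that keep their shape instead become thicker as they widen, so volume scales as area to the power 1.5. At constant concentration, total RB follows that volume.

Integrated intensity reports this amount only if light is collected from the whole depth. A 0.25 NA objective has a depth of field of roughly 10 µm in the far red, comparable to a diploid hepatocyte nucleus, and widefield imaging also collects modestly defocused light. Little size-dependent loss is expected, provided the masks include the nuclear edges.

The staining also relies on antibody reaching the interior. Labelling confined to the surface would make intensity scale with area, but this would require a severe penetration barrier, which is unlikely after 0.5% Triton and overnight incubation. Hepatocyte autofluorescence could add another size-dependent signal, but it is comparatively weak in the Alexa Fluor 647 channel, and the knockouts will show its magnitude.

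The plot should therefore rise with a gentle upward curve, with total intensity proportional to area to the power 1.5 and a log-log slope near 1.5. Doubling the area should give about 2.8 times the intensity, although the narrow size range of diploid G1 nuclei may make the curve look almost straight, with a negative fitted intercept. Mean intensity will rise as the square root of area despite constant concentration, while total intensity divided by area to the power 1.5 should be flat.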